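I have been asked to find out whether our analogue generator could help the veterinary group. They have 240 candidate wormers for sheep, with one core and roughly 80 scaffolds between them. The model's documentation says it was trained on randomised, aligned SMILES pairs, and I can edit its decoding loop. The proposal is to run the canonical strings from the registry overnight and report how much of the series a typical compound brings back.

Before I queue anything, I need to decide how to write these molecules. ANNalog has this kind of training, and on orexin-2 antagonists sharing a core it finds only around a twentieth of the scaffolds from canonical input, despite thousands of samples. Core-first input gives about four times that. If our model behaves similarly, the registry strings would have me rejecting it unfairly.

Most of my effort should therefore go into the inputs. I will write a substructure query for the core and record its matching atoms in each compound. Then I will loop over random RenumberAtoms permutations with canonical=False, tracking those atoms, and save one string in which they come first. I need _smilesAtomOutputOrder to verify that, since a string rooted in the core can still wander into a side chain too soon.

As I can edit the decoder, I will also insert the opening core tokens as already generated. In the antagonist setting, that helps even when the input is identical. I must inspect the prefix so that it does not close off a position the group wants to explore.

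I will use multinomial sampling, with 5,000 outputs each. A temperature of 1.2, with invalid partial strings discarded, will do, though I have no grounds to call it optimal. For each compound I will count the distinct known Bemis–Murcko scaffolds recovered and divide by the number known, removing its own from both, and then take the mean.

This is another model and another series, so I should confirm that the gain carries over. I will compare recall and core retention for canonical, randomised core-late, core-first and forced-core runs at the same budget. Shuffling alone might account for the core-first advantage, and if core-late does as well, it will suffice for unforced work.

Tonight's job will be those four runs on 36 compounds. All 240 will follow in the winning format, even if that proves to be canonical.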